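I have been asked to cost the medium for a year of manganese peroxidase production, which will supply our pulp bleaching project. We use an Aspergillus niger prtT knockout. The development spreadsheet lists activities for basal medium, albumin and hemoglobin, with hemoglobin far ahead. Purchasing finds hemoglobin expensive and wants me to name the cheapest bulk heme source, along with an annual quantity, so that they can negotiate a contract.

Before pricing heme, I need to know whether we need any. Hemoglobin is also protein, and protein can raise this titre even with prtT gone. The albumin column cannot settle the matter, since albumin recovers only a small share of a gain that soy or milk can recover fully.

I will request flasks with 5 g/L soy protein or 7.5 g/L skim milk, plus a dose on either side, from 50 g/L stocks autoclaved for 15 minutes. Controls will be basal medium, hemin alone and hemoglobin, which must be filtered because autoclaving can cost half the titre or more. Everything gets 5 g/L casamino acids and four daily assays.

With blanks subtracted and days and protein doses matched, I will calculate (candidate − basal)/(hemoglobin − basal). A value around one or higher means I should cost that protein, allowing for harder purification and confirming that an undefined medium is acceptable.

Experience elsewhere is mixed, so I will make the hemin fresh and also try it on top of protein. Heme enters the budget only if it earns its place in our strain.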